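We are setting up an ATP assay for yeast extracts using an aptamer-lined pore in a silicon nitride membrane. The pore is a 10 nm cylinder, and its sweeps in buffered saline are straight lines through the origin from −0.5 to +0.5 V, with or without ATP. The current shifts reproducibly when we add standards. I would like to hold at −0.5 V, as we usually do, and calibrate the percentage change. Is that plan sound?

An aptamer layer that changes thickness alters both its charge density and, probably, how easily ions cross it. In a rectifying conical pore, those effects tend to cancel on the high-current branch and add on the low-current branch, so the choice of polarity matters greatly.

Your sweeps, however, are straight through the origin both before and after binding. The pore does not rectify, and a single conductance describes it at each ATP level. The fractional response is therefore the same at either polarity. Go ahead at −0.5 V.

1. Record a stable blank current, I0.
2. Add each standard, wait for a steady reading, and compute 100 × (I − I0)/I0.
3. Plot replicate values against concentration, and dilute extracts into the range where the curve still slopes.
4. Match salt, pH and temperature between standards and extracts, because these can change conductance by themselves.
5. Repeat the blank to track drift, and confirm that a pore carrying a scrambled sequence ignores ATP.

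Spiking one extract with a known amount of ATP will show whether the sample matrix affects recovery.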